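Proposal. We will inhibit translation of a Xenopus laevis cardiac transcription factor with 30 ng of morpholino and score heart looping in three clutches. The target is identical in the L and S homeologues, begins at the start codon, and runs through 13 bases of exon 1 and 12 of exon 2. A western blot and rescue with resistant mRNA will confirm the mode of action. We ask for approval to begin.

Review. Escape of one homeologue, the familiar objection in this frog, is answered by the identical targets. My concern is that the site is continuous only after processing. It is easy to assume that the unprocessed molecule is then out of reach, but fragments of a site can still bind, and these fragments border the places where it must be cut.

If intron 1 remained in the transcript, the protein would probably fall, and injected mRNA, which needs no splicing, would still rescue. Both controls would pass, and the paper would claim a mechanism that it had never tested.

A morpholino across a junction can cause retention with only about 12 consecutive matching bases, presumably by keeping the splicing machinery away. This rests on little evidence, but is cheap to check. Translation blockers within internal exons can likewise cause skipping.

I recommend approval once RT-PCR at 30 ng is added for both homeologues. Amplify from exon 1 to exons 2 and 3 to catch longer and shorter products, adding an intronic primer if intron 1 is long. Accept retention only if the band persists after DNase, is absent without reverse transcriptase and is stronger than in control-injected siblings, and then sequence it. As decay can leave that band faint, measure the loss of correctly spliced RNA against a reference transcript too.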